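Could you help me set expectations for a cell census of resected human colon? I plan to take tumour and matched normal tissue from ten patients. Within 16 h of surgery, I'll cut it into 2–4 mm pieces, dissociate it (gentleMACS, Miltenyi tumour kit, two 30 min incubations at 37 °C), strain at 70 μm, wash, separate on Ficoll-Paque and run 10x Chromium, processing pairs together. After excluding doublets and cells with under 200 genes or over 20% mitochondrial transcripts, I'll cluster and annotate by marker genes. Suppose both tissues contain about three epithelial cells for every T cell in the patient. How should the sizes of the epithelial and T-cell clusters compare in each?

Your clusters will reflect which cells survive preparation, and these two types fare differently. T cells slip out of tissue intact. Colonocytes, already stressed by up to 16 hours of waiting, must be torn from their junctions and matrix, so an hour of warm digestion and shearing kills many. Others remain in clumps that your strainer removes.

Ficoll-Paque adds to this because it is designed to recover mononuclear blood cells, while dying cells and many epithelial aggregates pellet. Your 20% mitochondrial cutoff then removes further colonocytes, including healthy ones, which are naturally rich in mitochondrial transcripts, while sparing most T cells.

Epithelial recovery need only fall to a third of T-cell recovery to erase your 3:1 ratio, and these combined losses could easily exceed that. Processing pairs together won't cancel them, since tumour cells often tolerate detachment better than mature colonocytes.

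I would expect T cells to outnumber epithelial cells in normal tissue, possibly severalfold, and the two to be roughly comparable in tumours, with wide variation between patients. An apparent epithelial expansion in tumours could therefore be artefactual. For true proportions, count pan-cytokeratin and CD3 cells in adjacent sections. To improve recovery, shorten the delay, skip Ficoll and set mitochondrial thresholds by cell type.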